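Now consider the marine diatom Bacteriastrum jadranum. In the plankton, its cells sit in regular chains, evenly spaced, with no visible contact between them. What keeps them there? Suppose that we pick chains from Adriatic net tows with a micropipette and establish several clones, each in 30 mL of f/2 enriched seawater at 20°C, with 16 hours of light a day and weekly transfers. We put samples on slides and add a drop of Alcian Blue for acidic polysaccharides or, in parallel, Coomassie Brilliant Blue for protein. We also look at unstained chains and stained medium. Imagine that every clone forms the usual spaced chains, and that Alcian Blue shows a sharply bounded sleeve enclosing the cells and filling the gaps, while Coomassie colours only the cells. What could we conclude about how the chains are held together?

Your cultures differ from the sea in nutrients, light and turbulence, and these can change how much polysaccharide diatoms secrete. Stained medium wouldn't control for that, since it contains no cells. But the spacing you want to explain already exists in the plankton and persists in every clone. For the sleeve to be purely a culture product, wild chains would need some other invisible connection, with each clone then adding a coat that fits the same gaps. Culture might alter the sleeve's thickness, but that coincidence is unlikely.

The stained chains also differ from unstained ones in meeting a cationic, usually acidic dye, which can precipitate or shrink polymers. However, precipitation should give irregular flocs, also visible in the medium, rather than a sharply bounded sleeve. The unstained chains show that the spacing precedes staining.

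You can reasonably conclude that the cells are held in a transparent extracellular jacket rich in acidic polysaccharide, which bridges the gaps and most likely maintains their spacing. Coomassie indicates little protein there, without excluding small amounts, and the stains don't resolve any fine fibrils within the jacket. Staining freshly netted chains would be an easy confirmation, and I'd expect the same sleeve.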